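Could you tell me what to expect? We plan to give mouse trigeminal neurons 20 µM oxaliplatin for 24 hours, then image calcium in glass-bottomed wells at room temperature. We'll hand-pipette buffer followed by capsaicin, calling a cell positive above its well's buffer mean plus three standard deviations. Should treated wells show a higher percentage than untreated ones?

Your definition of positive assumes that the mock stimulus is inactive. If a mock does some of what the real thing does, measuring against it erases part of the effect. Gene-silencing screens suffer when their control RNA dims the reporter, perhaps through an accidental match to a host gene: other RNAs that dim it then pass as neutral.

Your mock is a pulse of liquid. Human stem-cell-derived nociceptors can respond to that after this oxaliplatin exposure, and I'd suspect your neurons might too. With one cell in ten reacting, the cutoff reaches about the height of those reactions. You could therefore see an unchanged or lower percentage despite real sensitization.

Check whether treated wells show large buffer transients that untreated wells lack. To keep these from hiding capsaicin responders, set a single limit beforehand, in the gap between pooled untreated buffer noise and clear capsaicin signals. Use each well's mean plus three standard deviations, truncated at that limit, and give the percentage exceeding the limit after buffer alongside your capsaicin result.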